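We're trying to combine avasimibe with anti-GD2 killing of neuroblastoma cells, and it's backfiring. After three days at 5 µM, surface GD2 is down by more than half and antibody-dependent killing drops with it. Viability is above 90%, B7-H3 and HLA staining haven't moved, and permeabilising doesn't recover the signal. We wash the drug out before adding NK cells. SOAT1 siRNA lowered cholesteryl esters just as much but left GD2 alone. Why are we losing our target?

This is probably an off-target effect of avasimibe on ganglioside metabolism. Your siRNA argues against SOAT1, and the permeabilisation argues against internalisation, provided you avoided methanol or Triton, which extract GD2.

My first suspect is glucosylceramide synthase (GCS), which makes the precursor of GD2. Avasimibe can suppress it in T cells, though that needs checking in neuroblastoma. Compare vehicle, avasimibe and the selective GCS inhibitor eliglustat, measuring hexosylceramide, ceramide and gangliosides by LC-MS. If both drugs lower GD2 and the hexosylceramide/ceramide ratio, confirm with an NBD-C6-ceramide assay of GCS activity.

Otherwise, consider a later block, faster conversion, degradation or shedding, and add qPCR for ST8SIA1 and B4GALNT1. Accumulating GD3 suggests a B4GALNT1 bottleneck, falling GD3 points upstream, and rising GD1b or GT1b suggests onward conversion. If total GD2 is unchanged, suspect epitope accessibility and try another antibody clone.

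For the combination, try pactimibe, which appears to spare GCS, Sandoz 58-035 or your knockdown, checking esters, GD2 and killing together. If you need avasimibe, test 0.5 to 2 µM for 24 hours, and follow GD2 after washout, since recovery may take days.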